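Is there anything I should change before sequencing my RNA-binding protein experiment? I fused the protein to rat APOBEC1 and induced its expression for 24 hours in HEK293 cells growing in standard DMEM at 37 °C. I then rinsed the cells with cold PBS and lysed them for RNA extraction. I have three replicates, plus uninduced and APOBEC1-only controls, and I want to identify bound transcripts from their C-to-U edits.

Go ahead and sequence. Salt and cooling become a concern when purified APOBEC1 fusion must edit in a tube or fixed sample, where it may need about 20 mM NaCl and 37 °C. Your enzyme was expressed in living cells, where it works in normal medium, and the editing period ended before the cold rinse. Call reproducible sites enriched over your controls as usual. Findings on the purified enzyme vary between labs, so run a salt series if you ever switch to it. For now, confirm that known targets are edited.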